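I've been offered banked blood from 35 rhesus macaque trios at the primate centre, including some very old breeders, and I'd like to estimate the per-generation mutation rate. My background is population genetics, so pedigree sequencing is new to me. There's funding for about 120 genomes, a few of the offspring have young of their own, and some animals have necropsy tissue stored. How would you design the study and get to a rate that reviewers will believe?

I'd sequence the trios at 35 to 40x with PCR-free libraries (at most 105 genomes), and spend the remainder on grandoffspring, their other parents and a few second tissues. Check parentage and birth dates first, and favour a wide range of parental ages.

Call jointly, requiring about 15 reads per animal, offspring allele fractions of 0.3 to 0.7 and no convincing parental support. Divide false-positive-corrected counts by twice the callable sites times sensitivity, estimated by spiking mutations into reads. Expect roughly 0.6 to 0.8 × 10⁻⁸ per site per generation, and model parental age.

Reviewers will want about 50% transmission to grandoffspring, independent validation of a random subset and stability across filters. If excess calls cluster in one region, check the parents for loss of heterozygosity there, because a blood clone carrying a deletion can hide inherited alleles. This is rare in humans and uncertain in macaques. Confirm with that parent's necropsy tissue if available, preferably frozen, and mask the region. Bergeron and colleagues' Mutationathon paper in eLife is a good reporting guide.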